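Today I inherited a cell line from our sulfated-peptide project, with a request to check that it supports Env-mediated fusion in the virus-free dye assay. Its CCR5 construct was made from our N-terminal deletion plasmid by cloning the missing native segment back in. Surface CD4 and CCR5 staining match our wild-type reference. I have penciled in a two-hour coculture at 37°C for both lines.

Would this schedule shortchange the new line? It could if fusion relied on soluble peptide, because truncated CCR5 appears to engage slowly and only with peptide bound. That case calls for peptide throughout a fusion-arrested hold near 27°C. Here the N-terminus is part of the receptor again, so that slow step does not apply. I will coculture directly at 37°C as planned, divide fused cells by fused cells plus unfused targets touching an effector, and compare that fraction between the two lines.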